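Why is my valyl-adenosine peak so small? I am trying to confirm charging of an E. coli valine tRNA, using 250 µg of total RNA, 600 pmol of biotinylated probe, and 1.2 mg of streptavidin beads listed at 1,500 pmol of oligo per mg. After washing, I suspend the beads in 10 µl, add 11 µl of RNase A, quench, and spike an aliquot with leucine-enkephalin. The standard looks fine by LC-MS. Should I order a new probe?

Try cutting the beads first. You have 1,800 pmol of capacity for 600 pmol of probe. That feels safe, but the excess contributes little binding while crowding a 21 µl reaction, and a pellet twice the necessary size can take away more than half your product signal. Poorer digestion is the suspected reason, although product might also stick or become trapped. Your standard goes in afterward, so it would look healthy either way.

Multiply the probe amount by 1.25 and divide by the bead rating: 750 ÷ 1,500 gives 0.5 mg. That is only a starting estimate, as the effect has not been mapped across bead types. Set up three tubes each at 0.25, 0.5, and 1 mg from a single RNA stock.

Pellets hold varying amounts of wash, so measure each supernatant. Score each tube as (both isomer areas combined ÷ leucine-enkephalin area) × (total supernatant ÷ aliquot volume), and settle on the fewest beads that score near the top.

If you still need sensitivity, double the RNA. Extra probe is a less dependable way to gain it.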